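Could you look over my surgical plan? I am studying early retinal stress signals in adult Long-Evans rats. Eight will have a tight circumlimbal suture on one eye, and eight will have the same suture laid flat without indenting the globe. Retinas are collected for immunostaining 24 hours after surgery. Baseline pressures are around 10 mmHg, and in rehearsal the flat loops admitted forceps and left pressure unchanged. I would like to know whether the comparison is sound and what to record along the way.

Your comparison is sound, and you can keep the flat controls. That fit becomes a concern when it is worn for weeks, because the loop appears to tighten and can produce hypertension by about weeks three to five. Long experiments therefore need very loose shams and weekly monitoring. You collect at 24 hours, well before that delayed rise, so I would proceed as follows.

1. Assign rats to groups at random and mix the groups across each surgical session. Take awake baseline pressures at the hour you expect to collect tissue.
2. Use the same anesthesia and analgesia throughout. Thread 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and finish with a slipknot and three simple throws.
3. In experimental eyes, draw the loop in until forceps no longer pass easily. In controls, lay it flat as you rehearsed, and check that locking the knot has not indented the globe.
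4. Take a reading at two minutes. Expect roughly 45 mmHg with tight loops and values near baseline in controls. Decide beforehand how you will handle a control that spikes or an experimental eye that does not.
5. Measure again once the rats have recovered, and just before collection. Keep the timing alike between groups, because anesthesia and time of day both affect pressure.
6. Collect each retina 24 hours after that animal's operation. Stain both groups together and score them with their identities masked.
7. Compare the groups using one value per rat, and report the pressures and any exclusions.

Your controls share the anesthesia, needle passes and contact with nylon, so they account for the surgical irritation that might otherwise be mistaken for a response to the tight loop. There is no need for extra slack or a five-week pilot before you start.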